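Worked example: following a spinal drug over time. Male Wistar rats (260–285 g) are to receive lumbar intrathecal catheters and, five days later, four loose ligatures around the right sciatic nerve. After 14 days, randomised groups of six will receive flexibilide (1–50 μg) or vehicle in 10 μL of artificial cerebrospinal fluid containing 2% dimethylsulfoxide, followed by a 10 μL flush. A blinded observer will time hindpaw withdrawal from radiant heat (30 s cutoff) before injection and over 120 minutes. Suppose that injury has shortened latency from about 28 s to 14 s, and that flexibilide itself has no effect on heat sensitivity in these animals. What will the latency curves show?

I start with what radiant heat testing relies on: a rat that rests its paw consistently on the surface and can withdraw it briskly. The method was developed with inflamed paws, whereas a ligated nerve can cause guarding and weakness, and a catheter can injure the cord. Those could distort latency, but a fall from 28 to 14 seconds shows that the response is intact and sensitised. The 30 second cutoff will clip some healthy readings, yet leaves ample room to see recovery from 14.

Next I wonder about dimethylsulfoxide delivered beside the cord, since at high concentrations it can alter nerve conduction. Here the dose is only 0.2 μL, at 2%, diluted further by the flush and cerebrospinal fluid. To mimic useful analgesia it would have to add several seconds, which is unlikely at that exposure. Every group also receives the same amount, so it would not create a dose response.

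Could handling or repeated heating move the curves? Injection stress might briefly lengthen latency, and closely spaced trials might shorten it. With habituated rats and spaced tests, I would expect shifts of roughly a second or two, shared by all groups and small beside the 14 second deficit.

I therefore expect essentially flat, overlapping curves. Injured paws should stay near 14 seconds throughout the 120 minutes in the vehicle group and at every dose from 1 to 50 μg, with ordinary scatter, no dose ordering and no return towards 28 seconds.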